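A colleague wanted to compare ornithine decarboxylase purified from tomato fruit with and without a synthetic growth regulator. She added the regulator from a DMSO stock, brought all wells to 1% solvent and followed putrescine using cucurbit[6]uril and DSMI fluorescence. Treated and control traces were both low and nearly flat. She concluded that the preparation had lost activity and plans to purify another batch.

These traces cannot show whether her enzyme works. DMSO displaces DSMI from cucurbit[6]uril, halving fluorescence near 0.056%, so 1% leaves roughly a twentieth in treated and control wells alike. She should keep DMSO at or below about 0.005% at detection. That means using an aqueous stock, or running the reaction separately and diluting timed aliquots at least 200-fold into the reporter for prompt reading. Support for that limit is thin, so she should titrate DMSO herself and confirm with matched standards that the diluted putrescine remains detectable.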